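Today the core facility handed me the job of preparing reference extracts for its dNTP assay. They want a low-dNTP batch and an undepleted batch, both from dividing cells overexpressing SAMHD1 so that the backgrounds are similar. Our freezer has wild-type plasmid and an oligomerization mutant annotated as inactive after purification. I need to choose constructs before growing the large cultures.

What I need for the undepleted batch is a protein that cannot hydrolyze dNTPs inside a cell. The annotation does not promise that. Mutants with faulty assembly or allosteric activation, including D137A, can still lower pools when overexpressed. My high reference could end up partly depleted.

I will therefore request D207N, whose defect is in the catalytic site itself. Before scaling up, I will transfect small cultures with empty vector, wild type, D207N and the freezer mutant, then blot to check that protein levels match.

For each dNTP I will work out R = (vector − mutant) / (vector − wild type), with its spread over independent transfections. My undepleted batch needs R near zero, while wild type defines one. I should expect some depletion from the oligomerization mutant, though I cannot predict how much.

Findings on such mutants are sparse and differ among labs, so this small run will decide the choice. I will also check the ranking with a second dNTP method before labeling any vials.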